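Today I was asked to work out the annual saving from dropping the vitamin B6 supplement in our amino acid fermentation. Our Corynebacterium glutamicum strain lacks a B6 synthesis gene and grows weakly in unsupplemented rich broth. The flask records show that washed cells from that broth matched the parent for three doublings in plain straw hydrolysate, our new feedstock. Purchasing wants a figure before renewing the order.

The saving depends on growth lasting. Cells retain and reuse B6 cofactor, so an eightfold reserve could explain three doublings, then run out in production. Weak broth growth may just reflect higher demand there. This is only a possibility, but I can test it. I will pregrow both strains in defined medium with ample or yield-limiting B6, confirm viability, and follow them for many generations in hydrolysate with and without B6. If only the depleted mutant fails and B6 rescues it, we keep ordering. If it keeps pace unsupplemented, I will calculate the saving.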